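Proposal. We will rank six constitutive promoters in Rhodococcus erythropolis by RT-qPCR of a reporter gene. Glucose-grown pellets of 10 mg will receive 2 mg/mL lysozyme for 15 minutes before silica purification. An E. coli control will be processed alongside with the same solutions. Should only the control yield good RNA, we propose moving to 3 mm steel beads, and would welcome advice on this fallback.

Review. Poor yields usually raise fears of RNase in the solutions, but good RNA from your control would clear them.

My concern is that the fallback rejects a reagent after trying it at one strength, borrowed from an easier subject. Sensitivities vary, and an input that falls short looks exactly like one that could never work. Pharmacologists meet this with CX-5461, which suppresses ribosomal RNA production in cancer cells. Its usual dose can do nothing when glutamine is absent, for reasons still unknown, while a higher dose can restore the response.

Your control would show only that there was enough enzyme for E. coli. You would blame the mycolic acid envelope and switch to steel beads, which seldom give intact RNA from Rhodococcus, probably because they shear it.

This genus is reliably lysed by lysozyme when given far more of it. Extracellular polymers may soak up smaller amounts, though that explanation is untested. Please make the next attempt, or preferably the first, 100 µL of 40 mg/mL lysozyme per drained pellet for one hour at 37 °C. Leave out SDS, which brings no benefit. Then add the kit's lysis buffer and keep the column, as TRIzol mostly fails after this digestion. Treat with DNase and confirm distinct 23S and 16S bands before ranking the promoters.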